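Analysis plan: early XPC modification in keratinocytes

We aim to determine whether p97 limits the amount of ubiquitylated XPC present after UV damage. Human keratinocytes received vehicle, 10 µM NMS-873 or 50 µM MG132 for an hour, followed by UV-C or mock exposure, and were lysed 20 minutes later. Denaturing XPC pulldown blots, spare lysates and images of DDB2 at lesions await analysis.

Vehicle samples will provide the primary estimate of induction, because either pretreatment can suppress new ubiquitylation more than it traps conjugates, probably by draining free ubiquitin beforehand. Each lane's ubiquitin-to-XPC ratio will be divided by the mock-exposed vehicle ratio.

A weaker smear with NMS-873 will not rule out removal by p97. Nor will brighter DDB2 spots count as increased ubiquitylation, since retained protein may carry less.

Suppression is not seen consistently across laboratories, so the analyst should check DDB2 ubiquitylation and free ubiquitin in the spare lysates. Reductions in both would support depletion.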